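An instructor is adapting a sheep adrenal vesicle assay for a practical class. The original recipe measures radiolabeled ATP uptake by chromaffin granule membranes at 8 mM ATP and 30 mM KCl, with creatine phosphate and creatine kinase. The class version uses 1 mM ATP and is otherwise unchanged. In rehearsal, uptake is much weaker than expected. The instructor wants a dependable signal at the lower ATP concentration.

**Question 1. How does a weak signal like this arise?**

The V-ATPase pumps protons inward, creating the positive interior potential that drives ATP entry. External chloride stimulates uptake up to an optimum and inhibits beyond it, and that optimum rises with ATP. Cutting ATP therefore both reduces substrate and leaves the unchanged chloride much further above the peak. For bovine vesicles, expect a peak near 5 mM chloride at 1 mM ATP, compared with roughly 10 to 20 mM at 4 to 8 mM ATP. The mechanism is unsettled, and sheep values need their own titration.

**Question 2. How should the instructor rebuild the assay?**

First, fix ATP at 1 mM, retain the creatine kinase system and supply 5 mM magnesium acetate. Second, account for every anion. Phosphate buffer and magnesium sulfate are poor choices because either anion halves uptake at around 3 mM. Pyruvate kinase regeneration is also unsuitable because phosphoenolpyruvate does the same at around 20 µM.

Third, assay 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, making up the salt difference with acetate. Fourth, subtract corresponding bafilomycin blanks and select the peak. If students will use several ATP levels, repeat the series at each, fit optimal chloride = a + b × [ATP], and interpolate only. If there is no time for titration, 5 mM chloride is the best starting choice for 1 mM ATP.

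**Question 3. Could strengthening the membrane potential rescue the original buffer?**

That is unlikely. The instructor should measure potential with oxonol V, expecting about 70% of the signal to remain even at 100 mM chloride, where transport is practically absent. Converting the pH gradient into potential with ammonium or nigericin does not relieve this inhibition, so chloride must come down. As a final control, chloride-free potassium acetate with nigericin should support substantial uptake, showing that chloride modulates transport without being required.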